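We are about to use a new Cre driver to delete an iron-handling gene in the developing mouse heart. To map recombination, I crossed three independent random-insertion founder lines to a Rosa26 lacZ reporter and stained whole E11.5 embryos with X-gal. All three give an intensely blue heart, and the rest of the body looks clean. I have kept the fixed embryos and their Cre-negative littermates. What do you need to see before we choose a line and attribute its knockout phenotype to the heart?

Section the liver in all three lines, however clean it looks, and have the tissue embedded without xylene. At E11.5, liver staining can be missed from outside, probably because the organ is coloured by blood and tucked beneath the heart. Xylene can dissolve the blue deposit and give you a second false reassurance. Unnoticed deletion in the liver's red cell precursors could produce a phenotype that you would blame on the heart.

Before processing, photograph each embryo and note heart and liver separately, leaving the liver verdict open. Include Cre-negative littermates that went through the same stain.

Speak directly to whoever runs the processor. Starting from 70% ethanol, the specimens need 80%, 95%, 100%, 100% and 100% ethanol, and then paraffin:alcohol mixtures of 50:50, 80:20, 90:10 and 100:0, with a change every 20 minutes. As a precaution, leave xylene out of dewaxing and coverslipping too.

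Collect 5 µm sections containing heart and liver. Search for blue under bright field with no counterstain, then identify the cells using haematoxylin and eosin. Your intense cardiac signal is a useful check, because if it has faded you cannot trust a blank liver. Count a liver as positive when stain sits within cells on at least two sections and the littermate lacks it. Pay particular attention to the dark, round erythroblasts in the sinusoids, as hepatocytes may be negative while these are labelled.

Aim for three agreeing embryos per line, and cut more if an unexpected domain appears. Embryos of one line share an insertion, so a claim about the construct itself needs agreement across your three founders. Record positive/scorable numbers and how each was examined, using "not detected in whole mount" for negative livers you never cut.

The concern comes from limited evidence on enhancer reporters, so I cannot give odds for your driver. Prefer a line whose sectioned livers are blank while its hearts stay blue, and remember that this only covers recombination up to E11.5.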